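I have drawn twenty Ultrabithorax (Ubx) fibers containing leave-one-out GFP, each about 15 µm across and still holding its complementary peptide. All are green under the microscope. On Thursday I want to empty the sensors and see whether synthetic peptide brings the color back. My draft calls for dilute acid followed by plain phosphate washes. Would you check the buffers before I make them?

Add 1.25 M NaCl to both the strip (100 mM glycine-HCl, pH 2.0) and all three refolding washes (100 mM sodium phosphate, pH 8.0). Without it, negative residues surrounding the emptied pocket apparently grip positively charged Ubx, shutting out new peptide. Salt weakens that grip. Stay within 1.0–1.25 M, because 0.5 M leaves fibers unresponsive and 1.5 M leaves them too bright without peptide. This window rests on limited evidence, so confirm it by comparing stripped fibers incubated overnight with and without 120 µM peptide.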